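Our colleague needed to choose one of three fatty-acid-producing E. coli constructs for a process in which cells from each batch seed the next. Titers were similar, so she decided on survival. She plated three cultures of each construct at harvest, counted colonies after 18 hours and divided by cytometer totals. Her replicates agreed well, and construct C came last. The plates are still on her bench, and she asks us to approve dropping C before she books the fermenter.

Cells burdened by their own product can go on forming new colonies for about five days, with delays that differ between similar constructs. Her ranking therefore mixes survival with speed of recovery. C might be dying, or it might be the best survivor with most of its colonies still invisible. Her replicates cannot settle this, since all were read equally early.

Approval should wait. If the agar is still moist, she should dot the existing colonies, bag the plates with uninoculated blanks, and recount daily at room temperature. Otherwise she should replate. She should budget five days or more and finish only when no construct has gained a colony for two days running. That budget is loosely established, so her counts take precedence.

Using plates that end with 30–300 colonies, she can divide colonies by plated volume and fractional dilution, then by total cells/mL. The ratio of overnight to final colonies will show whether the first ranking was fair.

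She should then choose using final survival, weighing recovery time separately because it may affect batch turnaround.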